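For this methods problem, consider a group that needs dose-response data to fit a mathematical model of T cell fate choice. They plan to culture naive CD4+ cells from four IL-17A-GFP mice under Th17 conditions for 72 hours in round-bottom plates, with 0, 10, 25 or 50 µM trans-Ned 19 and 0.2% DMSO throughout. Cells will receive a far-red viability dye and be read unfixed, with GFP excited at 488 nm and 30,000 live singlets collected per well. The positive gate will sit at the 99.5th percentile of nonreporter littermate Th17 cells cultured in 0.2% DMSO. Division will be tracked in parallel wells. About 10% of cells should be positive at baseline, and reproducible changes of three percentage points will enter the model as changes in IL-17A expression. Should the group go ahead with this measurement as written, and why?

I first need to know whether anything besides IL-17A expression could move cells across this gate. Counting noise won't, since the standard error is √(0.1 × 0.9/30,000) = 0.0017, or 0.17 percentage points. DMSO is matched, dead cells are excluded, division is tracked, and reading unfixed preserves GFP.

That leaves the gate, which assumes that treated cells have the same green background as untreated ones. Ned 19 is itself fluorescent and accumulates in acidic organelles. It is excited mainly in the ultraviolet, which argues against much direct signal at 488 nm. But that doesn't settle what three days of exposure does to a cell. A weak base that disturbs lysosomes could provoke compensatory expansion of that compartment and increase autofluorescence.

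Would a modest shift matter? Moving roughly three percent of the negative cells across the gate takes their tail from 0.5% to 3.5%. For an approximately normal background, those cutoffs lie 2.58 and 1.81 standard deviations above the mean, so the shift needed is 2.58 − 1.81 = 0.77 standard deviations. I can't dismiss something that small. It could be dose-dependent and reproducible in all four mice, passing the group's criterion. It could also mask real suppression or create an apparent reversal at high doses, which the model would fit as biology.

I would therefore not go ahead quite as written. I would culture the nonreporter littermate cells at every Ned 19 concentration for the same 72 hours, and set each dose's gate on its matched control. Those cells are already being prepared, so this costs only a few wells.

I think the background is more likely to prove small than large, but I am unsure at 50 µM. The artifact is only a possibility, yet I am confident that the present design could not distinguish it from a three-point change in expression.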